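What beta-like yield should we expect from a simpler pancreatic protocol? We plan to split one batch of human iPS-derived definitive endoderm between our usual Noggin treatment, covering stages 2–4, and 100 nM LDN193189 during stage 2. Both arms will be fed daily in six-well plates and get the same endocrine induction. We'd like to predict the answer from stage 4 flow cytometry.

Most people would worry about variable endoderm quality, but splitting one batch takes care of that.

My concern is predicting an endpoint from an intermediate state. Two treatments can reach the same intermediate while only one goes further. In liver flukes, two drugs can both abolish movement although one kills and the other largely paralyses, so movement makes the weaker killer look equally good.

Your flow profile could flatter the short treatment in that way. Expect similar PDX1/NKX6.1 staining but fewer beta-like cells with LDN193189, probably no more than with no inhibitor. The evidence is limited, and nobody knows whether compound or timing explains it.

It is still worth measuring CDX2 within the double-positive cells, because without BMP inhibition an intestinal program can hide there and accompany very poor yield. But both your treatments should lower it, so low CDX2 cannot approve the switch. Keep Noggin at 50 ng/mL for now, compare NEUROD1 and NKX2.2 after about three days of induction, and let C-peptide+/NKX6.1+ yield decide.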